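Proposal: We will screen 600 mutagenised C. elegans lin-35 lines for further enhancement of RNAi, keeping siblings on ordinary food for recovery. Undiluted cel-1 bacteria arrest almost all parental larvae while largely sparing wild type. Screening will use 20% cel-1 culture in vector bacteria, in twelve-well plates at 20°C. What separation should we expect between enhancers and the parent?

Review: This plan makes a fivefold cut in a treatment that works well only in sensitised subjects. Such treatments may barely clear the level needed for a visible effect, so a deep cut can leave even unusually responsive subjects unaffected.

Arrest on cel-1 probably has such a threshold. I would expect little separation, with the parent and moderate enhancers both growing, so that the screen would throw away lines it was built to find.

The parent's arrest can fall to about 5% when vector replaces merely a third of the culture. As this is not well replicated, please titrate before mutagenesis, using density-matched mixtures at 100%, 85%, 75%, 67% and 50% cel-1. Screen at the strongest one giving roughly 5–20% parental arrest. A background that low is suitable, because hits can only stand above it. Include the parent in every batch of plates.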